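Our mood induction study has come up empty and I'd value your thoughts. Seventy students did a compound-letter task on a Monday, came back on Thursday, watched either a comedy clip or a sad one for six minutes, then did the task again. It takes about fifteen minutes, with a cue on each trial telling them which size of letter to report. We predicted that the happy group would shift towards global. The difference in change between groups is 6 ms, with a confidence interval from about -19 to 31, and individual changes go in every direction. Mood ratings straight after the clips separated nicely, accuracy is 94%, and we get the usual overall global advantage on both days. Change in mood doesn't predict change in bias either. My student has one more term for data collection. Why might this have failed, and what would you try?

My best bet is that the bias score varies too much to show a small mood effect. Compound-letter tasks give a dependable average global advantage, but individual scores often correlate poorly across days, even when consistent within a session. Extra trials can't remove that drift, so take future baselines on the same day. Your interval implies an SD of change of around 50 ms, so detecting a 15 ms effect would take roughly 180 people per group. Correlate Monday with Thursday within groups: below about 0.5, subtracting the baseline adds more noise than it removes. Either way, reanalyse Thursday's scores with Monday's as a covariate.

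Next, the mood may have worn off, since clip effects often fade within minutes and your task takes fifteen. Plot the group difference by thirds of the session. An early effect that disappears would point this way, though only tentatively.

The cue may also work against you. Mood is thought to influence which level people favour, and telling them which to report leaves little room for preference. Finally, the true effect may be tiny.

I'd spend the term on one preregistered, single-session study using a free-choice task such as Kimchi and Palmer's hierarchical shapes. People choose which of two figures is more like a target, one matching its overall shape and the other its elements, and you score the proportion of global choices. This tends to be more stable within people, which makes the baseline more useful but might also make the score harder to shift. Between 24 and 32 trials fit into about three minutes. Give a baseline, a short filler, the clip and then the task immediately, with matching music continuing and mood rated again at the end. Pilot on a dozen people first, adjusting the number and size of elements so that choices aren't nearly all global.

Aim for at least 130 people, which gives 80% power for d = 0.5 before any gain from the baseline covariate. If you can't recruit that many, give about 60 people both inductions a week apart, in counterbalanced order. A second null would be worth writing up alongside the first.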